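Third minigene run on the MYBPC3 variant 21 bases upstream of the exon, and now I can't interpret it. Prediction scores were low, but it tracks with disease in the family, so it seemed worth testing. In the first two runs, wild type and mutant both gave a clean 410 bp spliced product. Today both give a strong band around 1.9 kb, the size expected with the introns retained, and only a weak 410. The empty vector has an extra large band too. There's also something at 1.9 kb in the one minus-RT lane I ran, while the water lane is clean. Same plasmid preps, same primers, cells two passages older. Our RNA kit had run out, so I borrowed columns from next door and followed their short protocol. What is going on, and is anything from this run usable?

This is almost certainly plasmid DNA carried into your RNA. The minus-RT band shows that the template is DNA, the clean water lane argues against contaminated PCR reagents, and the short protocol probably omitted DNA removal. Plasmid gives the same product as unspliced RNA and competes with the 410 bp product.

Don't score intron retention or band ratios from this gel, but the RNA is probably salvageable.

1. Treat the remaining RNA with DNase in solution, typically for 30 minutes at 37°C, then remove or inactivate the enzyme. On-column digestion often leaves some plasmid.
2. Make fresh cDNA, with a minus-RT control for every sample. The large bands should disappear or fade sharply.
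3. If minus-RT bands persist, digest again or retransfect and use your usual kit. A large band found only with RT suggests unspliced RNA, which matters if reproducibly enriched in the mutant.

Your first two runs still stand and show no detectable effect in this construct. However, 21 bases upstream is branchpoint territory, where predictors can miss real defects. Sequence both 410 bp products, since agarose would hide an acceptor shift of a few bases, and check whether the variant alters a likely branchpoint or creates a competing acceptor. If both are normal, the segregation justifies testing carrier RNA. MYBPC3 can usually be amplified from blood, with myocardium or iPSC-derived cardiomyocytes as the fallback.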